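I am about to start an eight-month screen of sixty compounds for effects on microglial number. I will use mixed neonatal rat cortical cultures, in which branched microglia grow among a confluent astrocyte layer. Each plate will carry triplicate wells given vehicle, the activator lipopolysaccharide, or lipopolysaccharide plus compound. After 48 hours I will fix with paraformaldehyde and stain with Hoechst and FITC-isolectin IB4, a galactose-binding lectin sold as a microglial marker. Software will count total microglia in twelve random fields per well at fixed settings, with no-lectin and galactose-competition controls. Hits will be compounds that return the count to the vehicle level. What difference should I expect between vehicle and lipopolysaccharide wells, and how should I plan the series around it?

My first expectation is that lipopolysaccharide will raise the count, perhaps twofold, but I need to ask what could produce that in 48 hours. Doubling would require every microglial cell to divide once on average, with little death. Astrocytes supply growth factors, so some division is plausible, yet lipopolysaccharide can also arrest or kill microglia. I cannot assume a large real increase.

The software, though, counts objects bright enough to cross a threshold. Going by the limited experimental evidence on this lectin, branched resting microglia can stain weakly, while activated ones tend to stain strongly. Activation can also pull thin processes into a compact body that is easier to detect. If I detect 45 of every hundred cells in vehicle and 90 after activation, I get a doubling without one new cell. Changes in shape and surface sugars need only hours, so they could easily outrun proliferation.

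Would my controls reveal this? Omitting the lectin measures autofluorescence, and galactose competition shows that binding is sugar-specific, but neither reveals cells I have missed. Fixed settings preserve the bias. Total Hoechst counts will hardly help, since astrocytes dominate them. Sampling noise worries me less, because thirty-six fields with twenty cells each give a counting error near 4%, although variation between wells will add to it. Clumping could lower the activated count, but that would also be an error of detection.

The consequence is that a compound which merely keeps microglia branched and dim would return the count to vehicle level. I could spend eight months reproducibly ranking effects on activation while calling them effects on number.

I therefore expect more lectin-positive cells with lipopolysaccharide, with moderate confidence, but a much smaller true difference, possibly none. Before screening, I will co-stain vehicle and lipopolysaccharide wells from three preparations for the nuclear myeloid marker PU.1 and measure what fraction of those nuclei the lectin method finds. If PU.1 counts show a reproducible difference, I will screen on them. If they do not, there is no increase to reverse, and I will change the stimulus before using any compounds.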